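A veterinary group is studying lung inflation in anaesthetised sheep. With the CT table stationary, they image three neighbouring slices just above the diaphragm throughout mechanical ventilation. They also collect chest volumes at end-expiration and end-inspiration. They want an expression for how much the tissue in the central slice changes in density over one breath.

Let z increase cranially, with the central plane at zero, and let E(z) and I(z) be expiratory and inspiratory density. The scanner reports I(0) − E(0).

Inspiration carries the original tissue a distance d caudally, so its own change is I(−d) − E(0). Over a few millimetres, I(z) ≈ I(0) + g × z. Substitution gives:

tissue change ≈ observed change − g × d.

In pigs at this level, density rises towards the hila by around 3 HU/mm. Each millimetre of travel thus brings in denser tissue and conceals about 3 HU, making an observed fall conservative. Findings vary between laboratories even for pigs, so measure g afresh in sheep.

To obtain g, exclude large vessels and bronchi consistently, then regress the three inspiratory means, acquired during ventilation, on z. To obtain d, deformably register the expiratory volume to the inspiratory volume, inspect the alignment, and average the slice's caudal displacement for each PEEP and ventral-to-dorsal band. Because the correction lacks direct validation, check it against tracked-tissue and fixed-plane changes in those volumes.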